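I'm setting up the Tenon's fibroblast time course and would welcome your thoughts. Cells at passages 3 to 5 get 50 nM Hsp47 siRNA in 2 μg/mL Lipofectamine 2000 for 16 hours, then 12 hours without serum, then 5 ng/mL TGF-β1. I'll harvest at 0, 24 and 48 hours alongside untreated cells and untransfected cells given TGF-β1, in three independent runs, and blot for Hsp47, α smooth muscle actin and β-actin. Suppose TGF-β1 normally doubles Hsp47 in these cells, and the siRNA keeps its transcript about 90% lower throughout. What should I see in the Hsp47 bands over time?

The siRNA cuts new synthesis, but existing Hsp47 has to be degraded or diluted by division. It is a fairly long-lived endoplasmic reticulum chaperone, and serum-starved cells divide little, so the protein will lag behind the transcript.

Could that lag hide the knockdown? Your time zero is already 28 hours after transfection begins, and the later harvests fall at 52 and 76 hours. Taking a half-life of one to two days as a rough assumption, about half to three quarters of the protein would remain at time zero, with further loss afterwards. It would take almost no turnover to hold the band steady throughout, and even then it would separate from the TGF-β1 control as that doubled. The lag affects how faint the band gets, but leaves the comparison clear.

TGF-β1 cannot make up the loss either. Even a doubling of a transcript held at 10% gives only about 20% of untreated synthesis.

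Relative to β-actin, untreated cells should therefore stay roughly level, while untransfected cells given TGF-β1 start at that same level and climb to about double over 24 to 48 hours. The siRNA band should be modestly weaker at time zero, clearly weaker at 24 hours and faintest at 48 hours, at very roughly a quarter to a half of untreated. Expect a fading but still visible band, with the widest gap from the TGF-β1 control at the last harvest.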